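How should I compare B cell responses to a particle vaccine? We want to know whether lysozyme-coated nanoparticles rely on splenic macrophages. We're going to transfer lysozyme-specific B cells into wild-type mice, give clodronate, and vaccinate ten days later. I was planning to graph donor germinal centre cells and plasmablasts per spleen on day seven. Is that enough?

Add total splenic lymphocytes and B cells, counted with beads, ideally against empty-liposome controls. In CD4-depleted mice given clodronate eight days before sporozoites, the whole B cell compartment is much smaller four days after immunization, and only the plasmablast subset of donor cells is reduced beyond that. If your spleens behave similarly, both graphs could drop without demonstrating a priming defect.

Reports from different labs are mixed, and your vaccine, timing and intact T cell help might change the outcome, so those totals are the place to start. Publish them whichever way they come out.

If they are reduced, compute 100 × subset count ÷ total B cells per animal, and show each subset's share of all donor cells. Also run three or four unvaccinated recipients per treatment, with enough donor cells to count, since proportional loss of unprimed donors is unproven. Matching donor frequencies among their B cells support using the normalized values. If their donor counts are untouched, or your B cell totals never fall, keep your original graphs.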